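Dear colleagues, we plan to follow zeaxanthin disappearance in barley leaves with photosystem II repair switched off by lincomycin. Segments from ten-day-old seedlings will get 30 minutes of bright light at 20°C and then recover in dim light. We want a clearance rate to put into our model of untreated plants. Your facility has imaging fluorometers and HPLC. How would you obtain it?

Thanks for asking. You would be measuring one process under an inhibitor of another, and carrying the number over to undrugged plants. Inhibitors often reach beyond their label, through a second target or a coupled process, and a summary readout may not reveal it. JNJ303, sold as a blocker of one cardiac potassium current, lengthens zebrafish action potentials while barely touching that channel, probably through an unidentified target. Overall duration alone gives no warning.

Your neighbouring process is zeaxanthin epoxidation. If it slows, your model will clear the pigment too sluggishly.

Streptomycin does slow it in several species, even after mild stress that leaves Fv/Fm like the controls', and although the epoxidase is nuclear-encoded. The effect seems indirect and may follow blocked repair. That makes lincomycin suspect, though unproven.

Please send water-treated and lincomycin-treated segments, frozen before exposure, at its end, and through four hours at 10–20 µmol photons m⁻² s⁻¹. We'll measure violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z), and calculate the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). Equal peaks followed by a slower fall with lincomycin would indicate reduced epoxidation. Take your model's rate from the water series.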